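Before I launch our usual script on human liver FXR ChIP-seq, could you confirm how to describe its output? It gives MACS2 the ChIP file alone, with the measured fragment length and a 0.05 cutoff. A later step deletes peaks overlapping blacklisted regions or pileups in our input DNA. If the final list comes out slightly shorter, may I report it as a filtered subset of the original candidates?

You may. A shorter list can hide new peaks when input goes into MACS2 as its background control. Used that way, input produces about eight times more calls in one human liver FXR dataset, so such additions need identifying and checking for the binding motif. Your script brings in the input only after calling, and only to delete intervals. Every survivor was therefore on the original list. Launch it unchanged, subtract the final count from the starting count, and report that many candidates as filtered out.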